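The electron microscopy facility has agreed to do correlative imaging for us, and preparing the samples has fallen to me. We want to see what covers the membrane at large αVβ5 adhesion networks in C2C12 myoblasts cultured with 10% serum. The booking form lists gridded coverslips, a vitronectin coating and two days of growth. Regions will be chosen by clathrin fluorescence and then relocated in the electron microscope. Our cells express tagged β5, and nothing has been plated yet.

Two days on vitronectin is the entry that stops me. That surface gives focal adhesions first, small reticular adhesions near day four, and large networks only around day ten. I could spend the whole booking on cells that lack the structure. Fibrillar collagen I brings networks within one to three days, so I will change the coating.

With coverslips and reagents chilled, I will combine eight parts rat-tail collagen I at 3–4 mg/mL with one part 10× DMEM. One part 10× reconstitution buffer then brings the mixture to about 26 mM sodium bicarbonate and 20 mM HEPES, and the pH should read near 7.4. After a 3-minute spin at 9,000 g and 4 °C, I will draw it across the grids with a pipette tip, as thinly as possible. The coverslips rest on ice for 5 minutes and polymerize for 30 minutes at 37 °C in 5% CO₂. I will keep them wet, seed with serum, and fix 48–72 hours later.

Choosing regions by clathrin would also bias the answer, because flat lattices occupy only scattered parts of a mostly clathrin-free network. I will instead map interconnected β5 and stonin1 fluorescence that lacks paxillin and transfer those outlines to the micrographs. Only then will I trace lattices. Coverage is the lattice area inside an outline divided by the whole outlined area.

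For controls, Matrigel should remove networks while leaving coated pits, and depleting β5 should disperse stonin1.

The mechanism is unknown, so I will not substitute dilute acidic collagen or withdraw serum. The faster timing has only been illustrated, without matched counts. Before using facility time, I will score the proportion of cells with networks on each coating at 24, 48 and 72 hours.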